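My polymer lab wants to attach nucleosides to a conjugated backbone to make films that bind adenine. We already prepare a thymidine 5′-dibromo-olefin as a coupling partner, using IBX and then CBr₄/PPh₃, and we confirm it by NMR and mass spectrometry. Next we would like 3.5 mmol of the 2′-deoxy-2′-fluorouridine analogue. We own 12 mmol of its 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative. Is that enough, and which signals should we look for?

It should be enough, provided you add an N3 benzoylation. Copying your thymidine preparation risks turning most of the stock into polar material that stays unreactive however long you heat it. One unproven explanation is that fluorine biases the sugar toward C3′-endo, where the uracil can meet the aldehyde.

With the base protected, oxidation and olefination together yield a little over half, and the whole route yields around 35%. Your target takes 3.5/0.35 = 10 mmol, which leaves 2 mmol for a rehearsal and some margin.

1. Keep the trityl on for now, or you will also make the 5′-benzoate. Acylate in pyridine at room temperature for 3–4 hours with 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine.
2. Work up, then apply 3% trichloroacetic acid in dichloromethane with 3 equivalents of triethylsilane for one hour. Isolate the alcohol by bicarbonate washing and chromatography.
3. Establish that protection worked. The imide proton should have vanished, and the carbon spectrum should have gained a carbonyl at roughly 168–170 ppm.
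4. Set up a shield and an 85 °C bath, and run the oxidation for two hours in acetonitrile with 2.5 equivalents of IBX. Chill, filter off the solids and coevaporate with dry acetonitrile.
5. Form the ylide from 2 equivalents of CBr₄ and 4 of PPh₃ in dichloromethane over 30 minutes at 0 °C. Add your crude aldehyde dropwise and leave it stirring for two hours at room temperature.
6. After aqueous washing, crash out the phosphine oxide with cold ether and purify using hexane and ethyl acetate.

Look for a roughly 9 Hz doublet close to 6.25 ppm in CDCl₃ and a 1:2:1 mass cluster, 104 units above the unprotected target. If the rehearsal gives mainly baseline material, find out whether the benzoyl came off.

Your films will need the NH back for normal pairing with adenine, so test on a scrap that the polymer tolerates deprotection with ammonia.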